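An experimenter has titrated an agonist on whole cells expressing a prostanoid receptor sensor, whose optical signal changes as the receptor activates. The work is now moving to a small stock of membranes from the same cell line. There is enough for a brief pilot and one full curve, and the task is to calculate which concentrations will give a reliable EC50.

An unamplified sensor tracks receptor occupancy, and at prostanoid receptors the affinity governing occupancy often falls when cells are broken. Matching buffers does not prevent this, so the cellular EC50 cannot simply be reused.

Call that value E and the membrane value sE. With a Hill slope of one, concentration A produces the fractional response f = A/(A + sE). For planning, take s to be 10 to 30.

A series ending at 30E reaches 97% in cells, but only 50% if s is 30. Recovering 97% requires about 1,000E. Starting at 0.3E still brackets an unchanged midpoint, which leads to eight half-log points from 0.3E to 1,000E, provided the agonist dissolves.

Rearranging gives the pilot formula, EC50 = A(1 − f)/f. Apply 10E, then a saturating dose to the same sample, and divide the first baseline-subtracted response by the second to obtain f. Values of 0.91, 0.50 and 0.25 imply shifts of one, ten and thirty. Recentre the series accordingly.

The evidence for these planning factors is narrow and other laboratories' findings are mixed, so verify s with whole cells measured alongside.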